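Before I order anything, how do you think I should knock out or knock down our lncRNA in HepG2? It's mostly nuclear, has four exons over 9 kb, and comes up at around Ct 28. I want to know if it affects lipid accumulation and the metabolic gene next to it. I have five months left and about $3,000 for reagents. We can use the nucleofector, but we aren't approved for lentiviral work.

I'd use LNA gapmer antisense oligos. They recruit RNase H, so they work well on nuclear RNA, need no virus, and avoid HepG2 cloning, which could consume most of your five months.

1. Spend the first two weeks validating two qPCR assays for the lncRNA, using DNase-treated RNA and no-RT controls. Ct 28 is workable, but you need reliable measurement out to about 32.

2. Order four or five gapmers, a non-targeting control and a MALAT1 positive control, avoiding repeats and any overlap with the neighbour. Get quotes, but allow roughly $1,500 for oligos, $900 for qPCR and lipid reagents, and the rest as reserve.

3. Reverse-transfect at 10, 25 and 50 nM with RNAiMAX and measure knockdown at 48 hours. Use the nucleofector if MALAT1 knockdown is poor. Keep two gapmers giving at least 70% knockdown without reducing viability, since toxicity itself alters lipid storage.

4. In months two and three, measure the neighbour at 24, 48 and 72 hours. For lipids, add 200 to 400 µM BSA-bound oleate or BSA alone at 48 hours, then stain with BODIPY 493/503 a day later and quantify per cell. Pilot the oleate dose first so that staining isn't saturated.

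5. Run at least three independent experiments, and trust only effects shared by both gapmers. If both readouts change, knock down the neighbour with siRNA to test whether it explains the lipid effect.

Gapmers can also terminate transcription by cutting nascent RNA, so include one near the 3' end to help separate the RNA's role from that of its transcription.

If gapmers fail, or knockdown changes nothing, nucleofect paired Cas9 RNPs to delete the promoter and assay the pool, deciding by month three. This also removes any regulatory DNA there. Transient CRISPRi is an alternative if you can borrow the plasmids, but avoid both if the two promoters lie within about 2 kb, because you could hit the neighbour directly.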